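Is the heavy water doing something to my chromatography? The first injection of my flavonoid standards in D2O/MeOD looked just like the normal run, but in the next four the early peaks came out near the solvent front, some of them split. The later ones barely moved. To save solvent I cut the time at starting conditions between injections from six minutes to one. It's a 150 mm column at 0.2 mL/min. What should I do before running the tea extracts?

The one-minute re-equilibration is almost certainly the cause, rather than the heavy water. Your first injection started on a fully equilibrated column, while the next four started with methanol-rich solvent left from the previous gradient. That sweeps early compounds towards the front and can split them, whereas later ones are still retained and elute much as usual. Deuterated solvents normally cause only small retention shifts.

Assuming a 2.1 mm internal diameter, your column holds about 0.3 to 0.35 mL. One minute delivers only 0.2 mL, which is less than one column volume, even before allowing for the mixer and tubing. Go back to six minutes, since that worked in your normal method. It costs just 1 mL more per injection.

Before running the tea, equilibrate for about 15 minutes and inject the standards three times in a row. The second and third injections are the real test. If the early peaks are single and their retention times agree within about 0.1 min, go ahead. If they still drift, extend the hold to ten minutes. It also helps to overlay the pressure traces, as pressure should return to the same steady starting value before every injection.

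If retention recovers but some splitting remains, halve the injection volume or dilute with D2O towards the starting composition. This is worth doing for methanolic tea extracts anyway, since strong injection solvent distorts early peaks such as gallocatechin. Start with 1 to 2 µL, and repeat the standards every eight to ten samples.

To save solvent, develop the method in ordinary solvents, trim any empty gradient after the last peak while keeping the wash, and run everything in one batch. Prepare the deuterated dilutions shortly beforehand and keep them cool, because catechins and some other flavonoids slowly exchange the carbon-bound hydrogens at positions 6 and 8, which can inflate your counts.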